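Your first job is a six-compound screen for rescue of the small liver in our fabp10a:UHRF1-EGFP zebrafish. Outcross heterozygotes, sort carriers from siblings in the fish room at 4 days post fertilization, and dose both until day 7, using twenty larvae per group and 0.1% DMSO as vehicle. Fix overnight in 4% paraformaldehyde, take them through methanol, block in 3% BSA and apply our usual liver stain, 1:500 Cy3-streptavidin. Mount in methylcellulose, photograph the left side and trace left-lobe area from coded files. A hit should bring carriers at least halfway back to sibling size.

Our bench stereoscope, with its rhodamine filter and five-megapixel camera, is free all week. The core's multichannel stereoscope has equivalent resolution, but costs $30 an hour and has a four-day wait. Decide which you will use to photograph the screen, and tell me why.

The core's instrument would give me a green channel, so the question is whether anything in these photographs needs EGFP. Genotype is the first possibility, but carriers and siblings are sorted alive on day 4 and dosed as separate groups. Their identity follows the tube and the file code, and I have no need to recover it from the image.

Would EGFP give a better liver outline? Only if the red one can mislead me, so I should consider what else could look like a hit. Streptavidin marks tissue rich in biotin. A compound that restored biotin content could enlarge the stained patch without any growth, and one that restored growth alone could go unseen. With only a red image, I could not tell missing liver from unstained liver.

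I could not predict from the protocol that carriers actually have this problem. It has been observed experimentally in UHRF1 larvae, though the evidence is limited, that their livers stop staining between days 5 and 7, although EGFP still shows the organ and sibling livers stain normally. That need not hold for other liver models, but it removes my carrier measurement on exactly the day I collect.

I will use the core's stereoscope and book it now, so that the wait passes during dosing and staining. I will trace all carriers, treated and vehicle, in green and the siblings in red, photographing both channels so that any unstained liver is apparent. Since the halfway criterion then spans two labels, I will check that they give matching areas in a few day 5 carriers. If our fixation and methanol leave their EGFP too faint, I will detect it with anti-GFP.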